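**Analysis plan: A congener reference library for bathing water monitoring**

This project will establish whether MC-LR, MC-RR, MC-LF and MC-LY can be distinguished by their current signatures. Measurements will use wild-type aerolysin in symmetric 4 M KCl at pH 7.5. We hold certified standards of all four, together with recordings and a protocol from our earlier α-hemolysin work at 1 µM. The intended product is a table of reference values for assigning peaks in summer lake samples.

Carrying over the micromolar protocol would be customary, but it risks distorting the signatures we want to catalogue. Aerolysin combines efficient capture with long residence, and surplus analyte generates two-level, often persistent blockades.

Final cis concentrations will therefore be 50 nM for MC-LR, MC-RR and MC-LF, and 25 nM for MC-LY. Each will be recorded separately at 160 mV, since MC-LF and MC-LY linger at 100 mV. Because overload thresholds are poorly defined, raw traces will be reviewed before any concentration change. Stepping or sticking will trigger dilution and a voltage check. Infrequent, clean events will trigger longer acquisition.

Each entry will require over 500 events and at least three pores, with dwell times admitted up to 10 seconds. Blockade will be calculated from open current I₀ and blocked current I as 100 × (I₀ − I)/I₀. We will fit dwell times with exponentials and blockades with Gaussians, allowing two populations for MC-RR. Assignments will rest on blockade and be confirmed by sequential spiking, as peaks may lie only two percentage points apart.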